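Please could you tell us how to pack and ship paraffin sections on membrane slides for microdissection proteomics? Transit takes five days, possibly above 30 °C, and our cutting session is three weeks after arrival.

Ship them unstained and still in paraffin, which protects the tissue, and dewax shortly before cutting. Dry the sections overnight at 37 °C first.

Put the slides in a rigid slotted mailer with nothing touching the membranes, and pad it against rattling. Seal it in a bag with desiccant, inside an insulated box with cool packs. Paraffin tolerates 30 °C, but a parked van can get hot enough to soften it. Phase change packs rated around 20 °C suit five days well. Dry ice is unnecessary.

On arrival, store them dry and dark at 4 °C or in a cool room, where three weeks is no problem. Let chilled bags warm before opening to avoid condensation. Label in pencil, and include spare slides for setting up the laser.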